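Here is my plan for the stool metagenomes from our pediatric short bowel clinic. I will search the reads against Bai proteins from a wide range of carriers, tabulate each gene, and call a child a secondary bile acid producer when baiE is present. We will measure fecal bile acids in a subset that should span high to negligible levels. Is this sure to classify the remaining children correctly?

In children with short bowel syndrome, baiA, baiB, baiCD, baiF and baiH turn up in nearly every stool, even with almost no secondary bile acids, whereas baiE, baiG and baiI appear only in stools rich in them. You are therefore right to avoid a majority vote. Still, baiE is the first marker to try, and your measured subset must show whether it works in your pipeline.

Compare every gene with the chemistry, making sure that non-producers really are represented. Count baiG and baiI as support, but never require them, because some carriers lack one.

Check that your references include Clostridium scindens, uncultured Oscillospiraceae (CAG:103 and UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25. An 80% identity cutoff needs that breadth to avoid missing divergent carriers. If a measured producer comes out negative, examine reference coverage and sequencing depth. Simply lowering the cutoff can admit baiE-like genes from outside complete operons.

Go ahead, and extend the baiE calls to the remaining children once they track bile acids in the subset.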